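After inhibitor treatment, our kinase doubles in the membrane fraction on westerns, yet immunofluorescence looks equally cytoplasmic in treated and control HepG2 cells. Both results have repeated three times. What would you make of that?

Both are probably right. If the membrane pool rises from 5% to 10%, the blot doubles while the cytosolic signal barely changes. Recruitment to ER or small vesicles would also look cytoplasmic. Check by blotting cell-equivalent amounts of total, cytosol and membrane, which also reveals whether total kinase has risen.

Direct fixation traps soluble protein, which can hide a small bound pool. Release the cytosol with about 40 µg/ml digitonin for five minutes on ice, wash, and only then fix and co-stain membrane markers. This doesn't work everywhere and can strip weakly bound protein, so check against unextracted cells that soluble GFP washes out and organelles stay intact. Confirm that knockdown removes the staining, since nonspecific signal could hide any shift.

If imaging still shows nothing, the inhibited kinase may be washing off, pelleting as aggregates or binding membranes after lysis. Flotation separates membranes from aggregates, and adding inhibitor to untreated lysate tests for binding in the tube.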